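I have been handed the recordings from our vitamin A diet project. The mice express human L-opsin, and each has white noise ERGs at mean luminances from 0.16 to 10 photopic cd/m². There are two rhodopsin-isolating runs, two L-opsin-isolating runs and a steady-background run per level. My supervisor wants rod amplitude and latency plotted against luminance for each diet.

I need to sort the waveforms before measuring them. In these mice, the rhodopsin response at about 2.5 to 10 cd/m² can resemble an inverted cone response, almost as large as the directly driven one. My trough-then-peak script would call its dip near 40 ms a rod N1, and I could end up attributing a false rod measurement to diet.

I will cross-correlate each recording with the modulated pigment's excitation, treating the steady-background run identically to estimate noise. Each rhodopsin trace that exceeds noise then gets two signed correlations, one with the dimmest rod response and one with the negated L-opsin response at its own luminance. Squaring would conceal the reversal.

Only normal rod shapes enter the diet curves. For those, I will measure the troughs N1 and N2 from the baseline of the first 6 ms, the peak P1 from N1, and latencies from zero lag. Inverted traces get their own panel, neither flipped nor scored as zero.

Findings differ between laboratories, so I must check whether and where each diet group reverses.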